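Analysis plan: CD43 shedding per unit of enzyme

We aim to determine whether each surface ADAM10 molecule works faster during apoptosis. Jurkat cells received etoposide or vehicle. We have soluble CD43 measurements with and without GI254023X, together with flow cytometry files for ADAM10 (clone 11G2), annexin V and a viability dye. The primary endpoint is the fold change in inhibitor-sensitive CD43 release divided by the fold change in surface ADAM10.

The denominator will not come from 11G2. This clone can nearly stop staining apoptotic T cells while shedding rises, probably because exposed phosphatidylserine pulls its epitope against the membrane. Dividing by that signal could greatly inflate activity per molecule.

We will instead biotinylate equal numbers of sorted, intact cells from each treatment on ice with a membrane-impermeant reagent, quench, lyse, capture on streptavidin and immunoblot mature ADAM10 under denaturing conditions. The treated-to-vehicle band ratio will be the denominator. Constant abundance cannot be assumed either, so the endpoint remains undetermined until then.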